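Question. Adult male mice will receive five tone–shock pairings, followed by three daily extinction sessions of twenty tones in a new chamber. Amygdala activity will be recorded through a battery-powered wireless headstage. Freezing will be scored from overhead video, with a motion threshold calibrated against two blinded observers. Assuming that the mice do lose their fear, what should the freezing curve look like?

Model answer. The measure infers an internal state from stillness, while the subject carries something that could give it another reason to keep still. When two states produce the same outward sign, a count of that sign includes both. Checking one judge against another cannot expose this if both rely on the same appearance.

Here the states are fear and rest. Even adult males can prop a wireless headstage on the floor or wall, nose down or head tilted, probably to relieve the load. Counting these bouts could keep the curve high as fear fades, suggesting failed extinction, while deleting them discards real freezing. The evidence is thin, and the size of the error is unknown.

There may therefore be no interpretable curve, however well the observers agree, and scorability should be piloted first. Weigh the whole assembly, including battery, connector and cement. Film habituated, unconditioned mice with and without it for a full session, adding a side camera. If it causes propping or raises immobility beyond daily variation, lighten or support it and repeat. Calibrate the threshold only once posture is normal. If ambiguous bouts remain common, measure extinction in a separate cohort without the device, under the same protocol, and align the recordings to tones.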